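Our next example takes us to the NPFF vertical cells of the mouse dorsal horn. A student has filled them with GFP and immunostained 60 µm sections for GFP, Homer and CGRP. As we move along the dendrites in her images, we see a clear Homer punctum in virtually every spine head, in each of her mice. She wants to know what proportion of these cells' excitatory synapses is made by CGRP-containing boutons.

How well Homer staining reveals excitatory synapses depends on the cell type receiving them. On GRPR neurons, many synapses stain so faintly that spines look empty, even with bright puncta next door and normal Homer1 mRNA. For those cells you would inject a Cre-dependent PSD95-tagRFP virus with the fill and count the tag.

But recall what we just saw. These NPFF cells have clear puncta in their own spines, consistently and in every animal. That is the evidence that matters, so our student can go ahead with Homer in the sections she already has.

First, she acquires stacks with a 63×/1.4 objective at steps of 0.3 to 0.5 µm, using Airyscan if she has it. Second, she switches off the CGRP channel, so that the boutons cannot influence her choices. Third, she marks Homer puncta lying within GFP-filled spines and shafts. Where the dendrites form a thicket, she overlays a 3 µm grid and takes one punctum per square by a fixed rule, such as the one nearest the lower right corner. She collects at least 100 per region, covering several regions and sections from each mouse.

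Fourth, she switches CGRP back on and asks whether each marked punctum is apposed to a labelled bouton. The number apposed, divided by the number sampled, is her input fraction. It describes the population, because totals for individual cells would need sparse labelling and reconstruction.

Finally, she considers where she sampled. Dendrites can extend well beyond the band in which an afferent terminates, and counting only inside that band exaggerates its overall contribution. If she did that, she either reports the value for the band alone or multiplies it by the share of all the cells' Homer puncta that lie there.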